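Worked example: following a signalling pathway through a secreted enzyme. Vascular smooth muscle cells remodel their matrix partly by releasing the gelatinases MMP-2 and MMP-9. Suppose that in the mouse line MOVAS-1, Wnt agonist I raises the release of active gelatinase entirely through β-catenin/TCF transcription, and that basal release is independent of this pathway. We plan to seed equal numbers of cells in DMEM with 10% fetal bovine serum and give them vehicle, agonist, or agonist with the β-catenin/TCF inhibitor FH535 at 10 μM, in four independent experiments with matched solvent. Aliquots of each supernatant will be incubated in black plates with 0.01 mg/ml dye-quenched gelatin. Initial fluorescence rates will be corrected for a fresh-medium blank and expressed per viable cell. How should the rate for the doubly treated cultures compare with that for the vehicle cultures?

The doubly treated cultures should give about the same rate as the vehicle cultures, with both below the agonist-only cultures.

Cleaving dye-quenched gelatin separates its fluorophores, so the initial rate of fluorescence increase tracks net gelatinase activity. All the extra release caused by the agonist passes through β-catenin/TCF, so an effective dose of FH535 removes that increment, although an incomplete block would leave a small excess. Basal release does not use the pathway, so it continues and the rate should not drop below the vehicle level. Expressing rates per viable cell allows for any slowing of growth by FH535.

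One might wonder about the serum, which brings its own gelatinases and inhibitors such as α2-macroglobulin. The fresh-medium blank subtracts its background activity, while its inhibitors reduce the measurable signal and may narrow the gap to the agonist-only group. However, two cultures releasing the same amount of enzyme into the same medium will be affected alike. The expected ratio of doubly treated to vehicle rates thus remains close to one.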